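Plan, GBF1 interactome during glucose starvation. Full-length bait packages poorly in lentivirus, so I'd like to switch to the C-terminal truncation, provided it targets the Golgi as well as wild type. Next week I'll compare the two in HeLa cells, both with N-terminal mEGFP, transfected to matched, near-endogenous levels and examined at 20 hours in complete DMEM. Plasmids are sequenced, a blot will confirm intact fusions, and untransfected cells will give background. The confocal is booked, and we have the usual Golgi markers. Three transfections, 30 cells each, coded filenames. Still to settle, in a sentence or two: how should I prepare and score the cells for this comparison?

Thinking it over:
What I need to measure is how each construct divides between Golgi and cytosol, since both could look Golgi-positive while differing considerably in recruitment. Overexpression could saturate the binding sites, and cleaved mEGFP could raise the diffuse signal, but matched low expression and the blot cover those. The truncation might also reach the Golgi by pairing with endogenous GBF1 through its N terminus. That would matter for mapping a targeting domain, but my interactome cells will contain the endogenous protein too.

My default would be to fix, permeabilize and stain for GM130. GBF1, though, is a peripheral protein that exchanges rapidly with a large soluble pool. Methanol, or detergent after incomplete crosslinking, can wash that pool away while letting the antibodies in, and formaldehyde acts slowly enough for the distribution to shift during fixation. A weakly recruited truncation could then show a crisp Golgi against an emptied cytoplasm. Identical handling would not necessarily cancel this, because proteins with different lengths and partners may be retained differently. It is only a risk, and labs' results on such fixation artifacts are mixed, but it could produce exactly the false equivalence that would make me switch baits.

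Both constructs already fluoresce, so I can avoid that by leaving the cells alive. I will need an independent red marker to outline the Golgi, since drawing it from mEGFP would favour cells that target well. A weakly expressed Golgi enzyme anchor such as GalT should serve. Keeping the cells in warm complete medium also avoids a spell in PBS, which would itself begin withdrawing glucose.

I am fairly confident this will give a fair comparison. I will image the cells live at 37°C in equilibrated complete DMEM with the red marker and fixed, unsaturated settings, then score the coded files for background-subtracted mean mEGFP within the marker's outline divided by that in nearby cytoplasm, comparing truncation with wild type across the three transfections as my replicates.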